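Whatever has been turned down without being removed may still act.

People adapting to a rotated cursor are sometimes told to stop aiming, so that unconscious learning can be measured alone. Some aiming probably continues, and gets counted as unconscious improvement when they relearn the task.

Likewise, the "kinase-dead" K78I mutant of the enzyme LKB1 restores gene expression in cells lacking LKB1, probably through leftover activity. That function then appears to need no catalysis. Both methods trust an unmeasured zero.

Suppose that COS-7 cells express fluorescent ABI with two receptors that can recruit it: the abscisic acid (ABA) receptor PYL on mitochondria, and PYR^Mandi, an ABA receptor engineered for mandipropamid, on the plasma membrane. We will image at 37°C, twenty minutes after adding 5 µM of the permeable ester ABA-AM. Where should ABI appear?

The unmeasured zero here is PYR^Mandi's response to ABA. Like the instruction and the mutation, the engineering probably leaves a remainder, which a large dose exposes. Expect strong mitochondrial recruitment and a little at the plasma membrane, whose effects could be wrongly credited to mitochondria. At 5 µM, ABA-AM weakly activates PYR^Mandi despite competing PYL, whereas mandipropamid doesn't detectably activate PYL.

1. Test each ligand against both receptors at 5 µM.
2. Titrate ABA-AM down, trying 200 nM, where off-target binding falls below 10%.
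3. Measure ABI colocalization with both anchors before and after treatment, and confirm that mitochondrial recruitment remains sufficient.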